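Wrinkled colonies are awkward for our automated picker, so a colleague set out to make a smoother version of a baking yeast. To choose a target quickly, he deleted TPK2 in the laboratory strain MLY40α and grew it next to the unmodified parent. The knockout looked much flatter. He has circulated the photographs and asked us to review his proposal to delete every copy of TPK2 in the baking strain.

The pilot probably overstates what this edit will deliver. MLY40α already has a nonsense mutation in RIM15, 1216G>T. It leaves colonies nearly normal until TPK2 or MGA1 is also lost, when much of the wrinkling disappears. With working RIM15, either deletion does little. His carefully matched control could not expose this dependence, because both strains carry the mutation.

Before editing the baking yeast, he should repeat the pilot in MLY41a, after confirming its intact RIM15 by sequencing. Both knockouts should grow beside their respective parents on yeast extract and peptone agar with 0.5% glucose, with coded colonies graded after six days.

He should also restore RIM15 in the original knockout. Returning wrinkles would demonstrate the interaction without changing mating type, which matters because MATα independently makes this lineage slightly less elaborate.

Finally, he should sequence RIM15 in the baking strain. The evidence for the interaction is qualitative and comes from Σ1278b, so any edit needs testing in the intended host. Even the double mutant keeps some structure and may still trouble the picker.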